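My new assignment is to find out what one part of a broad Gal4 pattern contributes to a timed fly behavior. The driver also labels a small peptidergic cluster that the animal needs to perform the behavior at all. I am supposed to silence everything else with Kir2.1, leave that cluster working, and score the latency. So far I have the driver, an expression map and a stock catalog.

My first impulse is to order the Gal80 named after the cluster's peptide. But the name only identifies the promoter. It does not tell me whether each cell gets enough Gal80 to block my driver, and a co-expressed gene might do better. The ecdysis neurons of abdominal neuromeres 1–4 are my reminder: MIP-Gal4 stays partly active there under CCAP-Gal80, yet Burs-Gal80 or Pburs-Gal80 suppresses it. That ranking rests on qualitative larval staining and may not carry over to my driver.

So I will list all the cluster's markers by segment, mark the cells that most affect latency, and gather Gal80 lines for any of those markers. I must also note which cells each substitute would miss.

Each candidate then goes with my own driver and UAS-mCD8-GFP. At the scoring stage, I want peptide without GFP in the cluster, and GFP still present in the targets.

Only then will I time animals with each Gal80, animals without it, and parental controls. Behavior alone cannot validate the line, since partly silenced cells may still work.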